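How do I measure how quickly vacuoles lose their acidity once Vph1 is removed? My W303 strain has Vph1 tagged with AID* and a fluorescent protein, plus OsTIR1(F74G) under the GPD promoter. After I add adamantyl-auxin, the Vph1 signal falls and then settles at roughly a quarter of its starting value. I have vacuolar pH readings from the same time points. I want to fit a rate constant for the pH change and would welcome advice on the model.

Fix the depletion before fitting anything, because the surviving Vph1 may still support proton pumping. Your constant would then mix proton leakage with continued pumping and slow protein removal.

Vph1 can fall by about 90% within 30 minutes and by more than 95% within 60 when the receptor is expressed from ADH1. A plateau above 10% therefore needs attention, and I would suspect GPD first. Receptor is already sufficient at the ADH1 level. Making much more can increase both the residue after treatment and the degradation before it, so your starting pH could be affected too.

Integrate ADH1-driven OsTIR1(F74G) in place of your cassette. The size of the benefit differs between targets, so run old and new strains together, using 0.5 µM adamantyl-auxin and sampling at 0, 15, 30, 60, 90 and 120 minutes.

Subtract untagged background from every reading. Divide each time point by time zero to get the surviving fraction. Divide time zero by a tagged, receptor-free control and subtract that from one to get basal loss. Then fit pH over the period when Vph1 is nearly absent.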